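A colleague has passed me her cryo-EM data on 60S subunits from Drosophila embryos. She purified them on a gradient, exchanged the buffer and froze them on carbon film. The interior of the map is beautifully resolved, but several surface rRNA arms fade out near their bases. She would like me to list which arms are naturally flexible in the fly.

Maps like this arise when rRNA moves naturally, but also when subunits stripped of sucrose are damaged during concentration or freezing. Carbon and a sharp interior exclude neither cause. Before listing anything, I will request a batch concentrated in about 12% sucrose and frozen in about 1.2%, then compare reconstructions at matched particle counts, filtered to roughly 6 Å. Arms that return were probably casualties of preparation. Those amounts come from sparse work on human subunits, so we should check aggregation and contrast at adjacent levels too.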